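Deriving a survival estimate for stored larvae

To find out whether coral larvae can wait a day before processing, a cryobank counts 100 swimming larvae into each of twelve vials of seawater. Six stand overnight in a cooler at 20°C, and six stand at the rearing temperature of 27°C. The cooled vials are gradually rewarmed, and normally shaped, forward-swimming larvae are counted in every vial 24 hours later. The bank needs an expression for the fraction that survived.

Let N larvae enter a vial, let a fraction p remain viable, and let each of those leave k swimmers on average. The count is S = Npk, so S/N equals p when k = 1.

Vitrification and warming can apparently crack larvae into normal-looking swimming pieces, making k exceed one and calling for a volume comparison with controls. At 20°C, however, neither glass nor ice forms, so that source of pieces is absent. Hence k = 1 and p = S/N. With 100 loaded, each vial's count is its percent survival.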